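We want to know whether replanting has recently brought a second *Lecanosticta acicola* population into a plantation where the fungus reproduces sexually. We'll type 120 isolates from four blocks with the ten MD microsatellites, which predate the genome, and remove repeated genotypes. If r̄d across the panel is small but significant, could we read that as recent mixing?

Your argument credits all association between markers to history, although the markers were chosen without a map. Indicators that share a physical source are correlated whatever the history has been.

Mixing can certainly raise r̄d, but so can two amplicons covering the same DNA. You could end up blaming the planting stock for a property of your assay.

Your panel contains two such cases: the reference genome places MD11 within MD1, and MD6 partly across MD10. Retain the better-scoring member of each pair plus the other six. Rebuild the genotypes from these eight, remove repeats afterwards, and test with 999 permutations, then again with the alternative members. Association that survives both runs is compatible with mixing, but check ancestry with genome-wide SNPs before claiming an introduction.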